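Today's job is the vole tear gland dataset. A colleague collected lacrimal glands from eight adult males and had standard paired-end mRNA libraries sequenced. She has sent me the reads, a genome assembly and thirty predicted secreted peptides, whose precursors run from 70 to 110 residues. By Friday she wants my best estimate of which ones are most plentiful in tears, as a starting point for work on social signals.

Normally I would order genes by whole-transcript TPM, but that credits reads wherever they land. These coding regions are tiny, and a deep pile of reads on a long 3′ untranslated region (UTR) could carry a nearly absent peptide to first place.

I will therefore score only the stretch from start codon to stop codon. After splice-aware mapping and a check of those boundaries, I'll take aligned coding bases over coding length as depth. I'll count mate overlaps once, apportion ambiguous reads and pool inseparable paralogues. Each vole's depths get rescaled to sum to a million over all coding genes, and the eight-animal mean gives the order.

I must also see the reads myself. For high scorers and genes that move sharply from their TPM position, I'll compare UTR and coding coverage and make sure the mature peptide is covered. Disagreements caused by UTR reads go to the coding score.

I'll tell her that this is a reasoned but unvalidated proxy, best tested by mass spectrometry of tears.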